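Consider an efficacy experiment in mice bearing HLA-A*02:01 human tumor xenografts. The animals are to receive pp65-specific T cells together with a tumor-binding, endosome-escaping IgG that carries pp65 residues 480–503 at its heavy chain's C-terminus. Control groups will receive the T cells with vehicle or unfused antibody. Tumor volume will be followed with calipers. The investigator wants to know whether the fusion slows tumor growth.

Whether a construct is suitable depends on where it is used and what is claimed from it. In cell culture, a fusion that retains its native upstream flank and terminates at the epitope loads MHC-I from outside the cell. Presentation in a dish then cannot, on its own, demonstrate cytosolic delivery. Experiments with that aim require pp65 480–516, whose native tail closes the outside route.

The present experiment takes place in mouse xenografts, with an antibody capable of endosomal escape. Outside loading is undetectable in that setting, and the 480–503 and 480–516 designs slow tumor growth to a similar degree. Rebuilding the protein would cost time without improving the answer to the investigator's question.

Ordinary efficacy practice therefore applies. Randomize the animals once tumors are established, give every group the same T cell dose, and measure tumors blind to treatment. The unfused antibody accounts for any effect of the carrier itself. Proceed with 480–503, and read slower growth relative to the controls as antitumor activity of the fusion.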